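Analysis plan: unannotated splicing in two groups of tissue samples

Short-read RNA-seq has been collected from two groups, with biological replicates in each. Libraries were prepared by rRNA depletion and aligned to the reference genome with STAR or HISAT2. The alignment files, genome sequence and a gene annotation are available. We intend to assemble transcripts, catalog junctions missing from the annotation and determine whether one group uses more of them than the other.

Every sample will be screened for repeat-induced junctions before assembly or counting. Both aligners can split a mismatched, unspliced read between nearby similar repeats, creating a false intron. Motif, overhang and recurrence filters let these through. In brain, rRNA depletion makes their share of spliced alignments roughly five to eight times that seen with poly(A) selection. Any group with more intronic or transposon RNA could therefore appear to splice more.

We will use EASTR, whose test runs as follows.

1. Extract a 100-base window centered on each of a junction's splice sites.
2. Align the pair in minimap2 with k-mer length 3, minimizer window 2, chaining score 25, match 3, mismatch penalty 4, gap opening 12/32 and extension 2/1. Retain junctions giving no alignment.
3. Take the central 30 bases of both aligned segments, plus a hybrid joining the 15 exonic bases on either side of the junction. Count end-to-end genomic hits for all three with Bowtie2.
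4. Classify similarity as two-anchored when it extends at least seven bases on both sides of both sites, with starts offset by under 14 bases. Flag these junctions if both segments map repeatedly or the hybrid maps contiguously.
5. Of the others, retain likely duplicated exons, with offsets of at least 43 bases and no hybrid hit. Flag the remainder only when both segments have about ten or more hits.
6. Remove alignments supporting flagged junctions, and screen the guide annotation too.

Repeat overlap alone will not justify removal, since some such junctions are real. We will verify that removals are overwhelmingly unannotated and score poorly in an independent splice predictor. Assemblies before and after filtering should retain nearly the same reference transcripts, and losses in tandem gene families will be inspected.

We will report each group's flagged fraction, recount distinct junctions and interpret only the remaining difference. The screen has little experimental validation, so key survivors will need independent confirmation.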